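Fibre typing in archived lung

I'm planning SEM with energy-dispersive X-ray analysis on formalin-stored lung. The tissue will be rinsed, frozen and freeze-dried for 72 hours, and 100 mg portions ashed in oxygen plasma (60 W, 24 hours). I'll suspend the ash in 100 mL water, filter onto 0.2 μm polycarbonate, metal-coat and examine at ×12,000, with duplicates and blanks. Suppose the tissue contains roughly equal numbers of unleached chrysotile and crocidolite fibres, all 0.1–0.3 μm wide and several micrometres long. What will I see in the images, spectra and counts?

You should see two readily distinguishable fibre populations in roughly equal numbers.

In the images, chrysotile will tend to appear as curved, flexible fibres or bundles, sometimes with splayed ends. Crocidolite will be straighter and more needle-like, with parallel sides. Some may carry the beaded iron-rich coating of asbestos bodies, more often crocidolite. At ×12,000, widths of 0.1–0.3 μm correspond to about 1.2–3.6 mm at the nominal display size, so both types will be visible, and fibres several micrometres long will be retained well by the filter.

The spectra will settle the typing. Chrysotile will give strong magnesium and silicon peaks of broadly comparable height, with little iron. Crocidolite will give strong silicon and iron, a smaller sodium peak and little magnesium. Both will show oxygen and peaks from the coating metal. The thinnest fibres will need longer acquisition, particularly for sodium, and you should analyse stretches free of iron-rich coating.

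Counts should be near 1:1 within sampling error. With 100 fibres typed, a split anywhere from about 40:60 to 60:40 would be unremarkable. Duplicates should broadly agree, and blanks should show few or no fibres.

Might the preparation damage chrysotile enough to hide or disguise it? That would require breaking down its lattice or removing its magnesium. Breakdown takes temperatures of roughly 500–600 °C or more, whereas a 60 W plasma typically keeps the sample below roughly 200 °C, and a longer run does not make up that difference. Magnesium loss is mainly caused by acid leaching, and neither freeze-drying nor oxygen plasma carries it away. An occasional bundle may split or a fibre snap, but with this gentle handling that should not materially change the proportions. Both minerals should reach the filter with their identifying shape and composition intact.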